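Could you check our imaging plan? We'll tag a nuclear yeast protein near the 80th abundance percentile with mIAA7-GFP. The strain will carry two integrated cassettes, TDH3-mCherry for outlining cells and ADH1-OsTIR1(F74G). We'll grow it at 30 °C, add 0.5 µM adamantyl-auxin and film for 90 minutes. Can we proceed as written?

I paused at TDH3, because a component supplied at full strength can push a process beyond its most productive point. In auxin depletion, that happens with the receptor. Making it from TDH3 can increase degradation before treatment and leave more target afterwards, possibly because spare receptor molecules bind the target and the ubiquitin ligase separately.

This requires an oversupply of receptor, and you have none. Your TDH3 cassette makes only mCherry, which has no degron and takes no part in bringing target to ligase.

Proceed with both cassettes unchanged. The moderate ADH1 promoter is the right choice for OsTIR1(F74G), and provides all that you need. A target of this abundance can drop by about 90% within half an hour and over 95% within the hour, so your film should cover the decline comfortably.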